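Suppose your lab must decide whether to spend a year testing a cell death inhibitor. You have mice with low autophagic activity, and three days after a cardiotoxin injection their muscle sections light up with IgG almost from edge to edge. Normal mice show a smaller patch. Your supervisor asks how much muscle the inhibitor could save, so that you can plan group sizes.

You can only save fibres that would have died, and IgG tells you just that a membrane let protein through. Your estimate could be tens of percentage points too high. Would dystrophin or nNOS help? No, because both can move inside fibres that apparently pull through.

So code the slides and ask four things of every stained fibre. Is its size normal for uninjured mice of that genotype? Is its shape normal? Are its nuclei at the edge? Is it free of surrounding infiltrate? Four yeses mean you record it as leaky. Necrotic fibres have cells around or inside them and are usually shrunken or irregular. Divide their number by all fibres in the section, multiply by 100, and plan from that figure. It may still be higher in the mutants.

Our knowledge here rests on a single line, with survival inferred, so look at further animals around day 6 before committing. If the leaky zone holds full-sized, unstained fibres with peripheral nuclei, they probably lived. Small fibres with central nuclei and embryonic myosin mean it was rebuilt.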